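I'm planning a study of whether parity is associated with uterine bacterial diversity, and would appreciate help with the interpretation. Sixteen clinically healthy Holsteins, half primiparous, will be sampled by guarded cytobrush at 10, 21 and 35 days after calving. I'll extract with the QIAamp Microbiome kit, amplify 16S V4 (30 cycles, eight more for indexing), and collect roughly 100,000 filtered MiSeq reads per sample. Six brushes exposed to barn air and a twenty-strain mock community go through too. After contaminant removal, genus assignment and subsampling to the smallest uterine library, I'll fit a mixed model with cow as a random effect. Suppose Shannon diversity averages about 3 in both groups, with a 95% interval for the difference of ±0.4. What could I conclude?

Your working depth is set by the smallest uterine library after contaminant removal, which raises the question of whether missed rare genera could hide a difference. At 100,000 reads, a genus making up 0.01% of the community yields about ten reads. Even if subsampling left only 10,000, you would reliably detect genera at 0.1%. Shannon diversity weights genera by abundance, so twenty missed genera at 0.01% each would contribute only about 0.02. That is tiny beside your ±0.4 interval, and both groups are measured at the same depth. More reads would not change the interpretation.

You could conclude that there was no detectable association between parity and genus-level Shannon diversity in clinically healthy Holsteins, averaged over days 10 to 35 after calving. A value of 3 corresponds to about 20 equally abundant genera. With the interval centred near zero, primiparous cows could plausibly have roughly two-thirds to one and a half times the effective number of genera found in multiparous cows. Your data would therefore argue against a large difference, such as a doubling, while remaining compatible with a modest one.

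Similar diversity can arise from different sets of genera, so composition is a separate question, and differing time courses would be assessed with a parity-by-day term. Report the estimated difference with its interval, and if you need a tighter bound, sample more cows.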